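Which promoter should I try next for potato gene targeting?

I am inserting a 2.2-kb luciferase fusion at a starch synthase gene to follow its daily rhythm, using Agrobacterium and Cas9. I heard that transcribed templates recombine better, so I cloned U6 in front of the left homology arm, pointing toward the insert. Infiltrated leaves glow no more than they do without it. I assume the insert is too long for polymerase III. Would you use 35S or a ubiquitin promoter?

Best answer: Concluding that U6 fails would blame the promoter for a result that covers just one position and direction. Move it before you replace it. The same promoter can be useless on the left and raise knock-in severalfold on the right.

Length does not rule it out, either. Polymerase III may stop early, but the goal is to open the donor duplex, which may not take a complete transcript.

Put U6 beyond the right arm, facing back so that it reads antisense to luciferase. Keep your two existing donors as comparators, and make sure the releasing guide sites enclose each entire module, promoter included. The luciferase should be in frame and contain an intron, so bacteria cannot supply the glow. Hold the nuclease and guides constant, read the leaves at two days, and divide each signal by the promoterless signal. Do this independently at least three times, then transform with the winner.

The mechanism is unproven and the better end may vary by locus, which is why you should check in potato. If you cannot, choose right-end reverse, since a promoterless donor may leave you with no stable lines.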